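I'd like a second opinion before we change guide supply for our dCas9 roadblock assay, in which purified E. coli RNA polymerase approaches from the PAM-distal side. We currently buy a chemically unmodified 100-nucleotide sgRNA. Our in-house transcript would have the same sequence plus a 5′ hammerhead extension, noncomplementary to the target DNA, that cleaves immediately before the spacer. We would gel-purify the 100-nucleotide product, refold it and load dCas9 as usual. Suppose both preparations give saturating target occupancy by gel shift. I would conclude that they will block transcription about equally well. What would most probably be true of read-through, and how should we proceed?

Most people would expect identical guides to give identical roadblocks, but saturating occupancy alone does not establish that. A gel shift reports binding, whereas polymerase arriving from the PAM-distal side challenges the end of the RNA:DNA hybrid formed by the guide's 5′ end. A small difference there could change read-through without changing occupancy.

So what could differ at that end? Extra nucleotides would be the obvious candidate, since an overhang might alter the distal R-loop or its encounter with polymerase. Your hammerhead, however, cleaves immediately before the spacer and leaves none. Uncleaved precursor is dozens of nucleotides longer, and both it and the released ribozyme should separate from your product on a denaturing gel. End chemistry is the next candidate, because an ordinary transcript carries a 5′ triphosphate. Hammerhead cleavage instead leaves a 5′ hydroxyl on the guide, just as on a standard unmodified synthetic RNA, while the cyclic phosphate leaves with the ribozyme.

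That leaves an occasional extra nucleotide at the 3′ end from runoff transcription, which lies far from the collision and should matter little. Misfolding is addressed by refolding and would mainly show up as poor loading, which your gel shift argues against. I cannot find a persuasive mechanism by which these two preparations would behave differently.

Read-through will most probably be about the same with both guides, and I am fairly confident of that. It may well be substantial in both cases, since PAM-distal approach is the more permissive orientation, but that is already a feature of your assay. Go ahead with the switch, purifying, refolding and loading as planned.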